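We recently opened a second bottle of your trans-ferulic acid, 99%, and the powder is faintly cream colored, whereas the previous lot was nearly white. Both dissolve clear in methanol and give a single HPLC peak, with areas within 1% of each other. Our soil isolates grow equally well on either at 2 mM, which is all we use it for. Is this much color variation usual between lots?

Yes, that much variation is usual. trans-Ferulic acid of this grade ranges from white through cream to pale yellow, and you can carry on using the new bottle as you did the old one.

The tint generally comes from traces of colored oxidation products, which are visible at levels far below the 1% allowed by the specification. Crystal size also plays a part, since finer powders look whiter. Your clear solutions, matching HPLC areas and equal growth at 2 mM already cover what matters for your work, so there is no need to test further, recrystallize or adjust the amount you weigh.

A few habits will keep it in good condition:

- Store the powder tightly closed, dry and dark, at the temperature on the label.
- Keep solutions in amber glass or foil, because daylight and UV convert some of the trans isomer to cis. This is a common reason for a second HPLC peak in an older stock.
- If you make aqueous stocks with NaOH, add it gradually and stop near pH 7, since alkaline solutions yellow and oxidize more readily.
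- Filter sterilize stocks, freeze them in aliquots and add them to cooled medium, as autoclaving can degrade some of the compound.

The bottle would only need another look if the powder became damp or kept darkening toward brown.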